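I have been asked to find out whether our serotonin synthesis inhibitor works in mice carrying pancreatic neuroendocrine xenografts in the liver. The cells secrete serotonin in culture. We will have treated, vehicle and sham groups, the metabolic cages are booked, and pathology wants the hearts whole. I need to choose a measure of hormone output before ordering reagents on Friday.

My instinct is to order a urinary 5-HIAA assay, as a clinic would. But in mice that metabolite can sit near baseline despite enough serotonin to remodel heart valves, possibly because they also dispose of serotonin by glucuronidation. If vehicle animals look like shams, I will have no elevation for the drug to reverse.

I should therefore measure serotonin itself. I will collect each animal's urine for 24 hours and freeze it promptly. After thawing, I will spin it at 2,000 × g for ten minutes at 4°C, acidify to pH 2–3, and quantify unconjugated serotonin by LC-MS/MS with a deuterated standard. With creatinine from the same tube, my endpoint becomes ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. Levels will be low, so I need sham urine to settle the dilution and quantification limit.

The support for this comes from a different tumor model, and labs disagree. Before dosing, I will pilot both analytes in untreated tumor bearers and shams, then commit to serotonin if it separates them clearly.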